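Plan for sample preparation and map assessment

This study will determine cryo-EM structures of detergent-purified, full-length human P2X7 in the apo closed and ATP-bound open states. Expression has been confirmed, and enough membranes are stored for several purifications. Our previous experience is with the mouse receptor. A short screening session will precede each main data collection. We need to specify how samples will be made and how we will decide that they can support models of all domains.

The principal design choice is to solubilize in 40 mM dodecyl maltoside (DDM) with 17 mM cholesteryl hemisuccinate (CHS). The 8 mM CHS that serves for mouse is liable to undersupply the human ortholog. Its extracellular and transmembrane domains would still reconstruct, but the cytoplasmic cap, C-cys anchor and ballast would be weak or lost. Overall resolution alone therefore cannot qualify a sample.

**Preparation.** Membranes will be homogenized in 50 mM Tris at pH 8.0 with 150 mM NaCl and 15% glycerol. Each 50 mL extraction will contain 1.02 g DDM and 517 mg CHS Tris salt, added as a fully dissolved, sonicated stock. Premixes at 5:1 or 10:1 cannot provide this roughly 2:1 weight ratio. Following convention, we will mix for 90 minutes and clarify at 186,000 × g for one hour, both at 4 °C. The affinity buffer will be Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS. Size exclusion will use 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.

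**Assessment.**

1. Screening particles will undergo 3D classification to find classes that agree elsewhere but differ in cytoplasmic density.
2. For each preparation, we will divide the number of particles in the complete class by the number in all receptor classes, and compare preparations on that fraction.
3. If incomplete particles are common, we will check for proteolysis by gel. Intact protein will prompt a review of extraction CHS before any claim of intrinsic flexibility.
4. We will inspect the apo map for two outer-leaflet CHS molecules per subunit. These are not expected in the open state, and their absence alone will not disqualify a sample.

**Limits.** The evidence for 17 mM is qualitative and establishes neither a minimum nor an optimum. The idea that CHS stiffens the micelle around the palmitoylated anchor remains speculation, and we will not extend our conclusions to nanodiscs or other proteins.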